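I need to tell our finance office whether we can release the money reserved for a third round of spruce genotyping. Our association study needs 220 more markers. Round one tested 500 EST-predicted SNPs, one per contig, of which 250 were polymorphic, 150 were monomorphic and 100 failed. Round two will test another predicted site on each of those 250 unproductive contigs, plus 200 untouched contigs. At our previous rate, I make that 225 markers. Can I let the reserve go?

Monomorphism tends to recur along a contig because its predictions share reads, whereas assay failure is mostly local. Apply your 50% yield to the 300 untouched and failed contigs, but only about two-thirds of that yield to the 150 monomorphic ones. The forecast becomes 150 + 50 = 200 markers, about 20 short, so keep the reserve. Swapping the monomorphic contigs for comparable untouched ones would restore roughly 225, which is still marginal. The discount rests on thin evidence, so check each group's yield after round two before releasing anything.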